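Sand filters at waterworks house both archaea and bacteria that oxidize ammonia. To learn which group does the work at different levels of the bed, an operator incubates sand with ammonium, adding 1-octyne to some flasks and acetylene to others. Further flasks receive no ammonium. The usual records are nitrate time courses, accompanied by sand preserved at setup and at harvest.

Establish how well octyne worked in each layer before assigning activity to either group. Although it performs well in cultures and soils, a replenished standard dose can leave sediment bacteria substantially active. Subtraction then credits their nitrate to archaea, and uneven inhibition resembles layering of the community. The evidence comes from gene counts and modeling, and the cause is untested, so check your own sand.

1. Measure bacterial and archaeal amoA by qPCR at setup and harvest in all treatments. Rising bacterial counts with nitrate production under octyne indicate an incomplete block. Try several doses if possible.

2. Where bacteria escape, fit a growth and ammonium-saturation model to nitrate and gene counts from all treatments, layer by layer, with literature priors. Multiply the bacterial rate by one in controls, zero under acetylene, and a fitted fraction under octyne.

3. Integrate each group's uninhibited rate to obtain its contribution. Distrust poor fits and estimates that merely repeat their priors.

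4. Assay complete ammonia oxidizers separately, since standard primers miss them.

Where inhibition remains unverified, report "octyne-resistant nitrification" and explain that it may include bacteria.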